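Coral biologists might reasonably assume that if sealed control eggs stay unfertilised, any embryos in sperm-permeable containers were fathered by other colonies. Yet when fertilisation is scarce, all can be self-fertilised. The controls possibly miss this because colonies differ in their ability to self.

Testers of biodegradability can be caught out too. They attribute a polymer's disappearance from water to hungry microbes, when some has probably just settled onto sludge. In each case, one process is awarded the work of two.

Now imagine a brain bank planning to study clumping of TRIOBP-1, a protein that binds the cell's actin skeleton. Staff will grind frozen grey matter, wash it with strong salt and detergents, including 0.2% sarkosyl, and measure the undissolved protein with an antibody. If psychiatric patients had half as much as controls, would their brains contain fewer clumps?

Staying undissolved also has two explanations. Clumping is the interesting one, like cross-fertilisation or digestion. Ordinary attachment to actin is the overlooked one, and probably supplies most of the signal. The evidence is still slim, but for this protein such a fall can accompany more frequent clumps.

The bank could claim only a possible loss of normally attached protein. To assess clumping, it needs a harsher sequence of Triton detergent, dense sucrose, overnight salt with a DNA-digesting enzyme, and two washes in 0.5% sarkosyl. Before comparing donors, it should show that this removes detectable actin while sparing a known aggregate.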